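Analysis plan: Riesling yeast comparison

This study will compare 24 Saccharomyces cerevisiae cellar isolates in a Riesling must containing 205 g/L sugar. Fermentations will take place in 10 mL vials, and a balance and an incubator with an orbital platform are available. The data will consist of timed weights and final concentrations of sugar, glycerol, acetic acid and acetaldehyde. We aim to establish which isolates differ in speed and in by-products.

Agitation adds variability to fermentations in needle-vented 10 mL vials, probably by increasing oxygen uptake. We will therefore use 5 mL of static must, the most repeatable arrangement tested, although mixing might seem the natural route to uniformity.

Shaking also changes the wine. With 5 mL it generally reduces acetic acid, whereas with 3 mL it raises acetic acid and acetaldehyde far above cellar values. Both fills can reproduce the mean CO2 curves of larger shaken vessels, so such agreement will not count as validation.

1. Each vial will receive 5 mL of sterile-filtered must and 2 × 10⁶ viable cells/mL. It will be tightly capped, vented with a 26G needle and held at 24 °C with the platform off.
2. We will weigh vials two or three times daily, divide mass loss by 0.005 L, and smooth by loess with a span of 0.45.
3. Theoretical CO2 is 0.482 × 205 = 98.8 g/L. Lag is the time to release 2 g/L. We will report times to 35%, 50% and 80% of the theoretical amount, each minus lag.
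4. End products will be compared only where residual sugar is below 1.5 g/L. Differences between isolates will be judged against replicate scatter.

Evidence for this design is narrow, and laboratories do not all agree, so a local check will precede the screen. Four isolates will each have six static and six shaken 5 mL vials. For every trait, we will calculate CV = 100 × standard deviation / mean within each isolate and average across isolates. We will sum these averages separately for kinetics and metabolites, and keep the condition with the lowest sums.

Total CO2 loss should have a CV below about 3%. If acetaldehyde and acetic acid both exceed their usual ranges of 20–80 mg/L and 0.2–0.6 g/L across isolates, we will investigate aeration before proceeding.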